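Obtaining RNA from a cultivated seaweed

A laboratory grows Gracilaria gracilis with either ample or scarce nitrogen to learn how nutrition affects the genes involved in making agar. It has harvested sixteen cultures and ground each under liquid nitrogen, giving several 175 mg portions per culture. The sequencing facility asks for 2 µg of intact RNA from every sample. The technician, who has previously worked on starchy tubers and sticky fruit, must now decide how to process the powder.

Begin with guanidine lysis and a silica column. Experience with other polysaccharide-rich tissues suggests CTAB and lithium chloride, for fear of clogging, but in agar-producing red seaweeds that choice can forfeit three quarters or more of the RNA a column would recover. Column extracts are generally more intact as well.

The likely reason is that these reds contain few interfering compounds. Inactivating RNases promptly matters most, while prolonged handling and precipitation lose material. CTAB's advantage lies mainly in brown seaweeds, with their phenolics and alginate. Specialist polysaccharide kits can also yield poorly from agar producers, and phenol offers no clear benefit.

Use an ordinary plant RNA column kit, or proceed as follows.

1. Add 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA to the still-frozen powder, and vortex for one minute.
2. Centrifuge for five minutes at 15,000 g at room temperature.
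3. Combine the clear supernatant with an equal volume of absolute ethanol.
4. Load a silica RNA column and spin for one minute at 8,000 g.
5. Wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol, repeating that spin each time.
6. Dry the column for five minutes at 13,000 g, and elute in 20 µL of water.
7. Treat with DNase before expression analysis.

Expect something on the order of 10 µg per portion. The evidence covers few species, and season or condition may matter, so first extract one batch of powder in triplicate. Among methods that yield enough, choose by integrity, seeking a 28S/18S ratio of at least 1.0, since plentiful RNA can still be degraded. Absorbance ratios should be near 2, although they can mislead below roughly 80 ng/µL. Do not assume that all reds behave alike: for carrageenan producers such as Chondrus, test both chemistries.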